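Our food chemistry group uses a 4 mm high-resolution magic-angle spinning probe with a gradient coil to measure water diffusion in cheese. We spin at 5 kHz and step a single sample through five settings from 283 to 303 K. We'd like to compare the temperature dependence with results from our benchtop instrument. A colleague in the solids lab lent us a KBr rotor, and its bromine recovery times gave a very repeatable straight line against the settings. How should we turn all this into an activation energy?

Calibrate with both the KBr shift and its T1, and let a methanol rotor decide the scale before you fit the diffusion data.

Your gentle spinning produces little friction, but T1 is insensitive around room temperature in any probe. A 2% bias moves the answer by about 4 K. The two KBr thermometers can end up some 10 K apart, and T1 can report one and a half times the true interval while agreeing with the settings. That would remove about a third of your activation energy and look like a difference between instruments. The evidence is limited and varies by lab, so use these steps to see what your probe does.

1. Run each standard at your five settings, at 5 kHz, with the gas flows used for the cheese. Work in kelvin, seconds and ppm.
2. Obtain one scale from T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. Values above about 296 K are extrapolations.
3. Obtain another from the ⁷⁹Br line, using T = T_ref − (δ − δ_ref)/0.025. Anchor it at a known temperature with the rotor turning slowly, and subtract field drift.
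4. Seal neat methanol in a rotor and measure the gap Δ between its hydroxyl and methyl peaks. Then T = 409.0 − 36.54Δ − 21.85Δ², which applies from about 180 to 330 K and is unaffected by drift.
5. Examine the absolute readings first and the cold-to-warm intervals second. Go with methanol if another interval lies within about 1–2 K of it, without blending in a stray scale.
6. Plot ln D against 1/T, whose slope is −Ea/R. Should all three thermometers disagree, fit each and give the spread.

In your write-up, identify the thermometer and how far the others differed. Mention that separate standards cannot capture radiofrequency heating in salty cheese.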